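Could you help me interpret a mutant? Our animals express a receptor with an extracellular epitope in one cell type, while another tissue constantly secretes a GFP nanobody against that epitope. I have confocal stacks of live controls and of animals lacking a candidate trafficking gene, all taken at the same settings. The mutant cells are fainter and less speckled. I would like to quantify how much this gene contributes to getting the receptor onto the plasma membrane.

Your images form as nanobody binds surface receptor and rides into the cell with it. With no washout, internal fluorescence can accumulate until it dominates, despite acidity and degradation. A mutant with poor uptake can therefore look faint while carrying extra surface receptor.

1. Start by finding where the control signal resides. Subtract background and compare summed punctate with summed diffuse green. Check puncta against RAB-7 for late endosomes and AP-2 for surface pits.
2. Put a red tag on the receptor's cytoplasmic tail. Double-colored puncta have been exposed at the surface, while red-only ones suggest biosynthetic carriers. Confirm that green requires the epitope.
3. Score total green and puncta density separately. If both drop, suspect reduced uptake first.
4. Block dynamin acutely, treating controls identically. Vanishing puncta support an endocytic origin. Persistent ones are inconclusive, so verify the block and try AP-2 loss.
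5. Check red fluorescence for low expression or retention, and confirm nanobody secretion.

Before claiming a delivery defect, examine the receptor's distribution with a direct tag at its endogenous locus.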